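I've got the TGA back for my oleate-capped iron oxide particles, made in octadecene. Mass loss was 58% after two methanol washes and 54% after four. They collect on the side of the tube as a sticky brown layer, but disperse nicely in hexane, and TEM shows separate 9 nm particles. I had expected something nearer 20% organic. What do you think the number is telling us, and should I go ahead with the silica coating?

The extra mass is most likely leftover octadecene, with some free oleic acid or iron oleate. I'd wash again with a different solvent before coating. Methanol barely mixes with octadecene, which explains both the sticky layer and the small gain from two more washes. Your expectation is sensible, as a monolayer on 9 nm particles comes to roughly 15 to 20%, and the TEM suggests the particles themselves are fine.

Disperse about 100 mg in 5 mL of hexane or toluene, add 15 to 20 mL of 1:1 acetone and ethanol, and spin at around 6,000 g for ten minutes. Do this three times, redispersing fully each time. You should get a compact pellet that dries to a powder. Vacuum dry just a portion for TGA, and keep the rest in solution.

Your existing trace can help identify the excess:

- A large loss at roughly 150 to 280 °C suggests octadecene, overlapping with free oleic acid. The new washes should remove both.
- Excess loss at roughly 280 to 450 °C, where bound oleate also goes, suggests leftover iron oleate. Try warm isopropanol and acetone washes.
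- Loss below about 120 °C is wash solvent, and calls for longer drying.

Go ahead once you're around 20 to 25%. If the particles stop dispersing in hexane, add a little oleic acid, sonicate and precipitate once. If the number stays high, try a Bio-Beads S-X1 column in toluene.

A reverse microemulsion coating may tolerate some oil, so a small trial now is reasonable. However, your solid is only about 46% iron oxide, and dosing by total weight would give you too few cores, encouraging thick shells and empty silica spheres. Base the dose on TGA residue or an iron assay.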